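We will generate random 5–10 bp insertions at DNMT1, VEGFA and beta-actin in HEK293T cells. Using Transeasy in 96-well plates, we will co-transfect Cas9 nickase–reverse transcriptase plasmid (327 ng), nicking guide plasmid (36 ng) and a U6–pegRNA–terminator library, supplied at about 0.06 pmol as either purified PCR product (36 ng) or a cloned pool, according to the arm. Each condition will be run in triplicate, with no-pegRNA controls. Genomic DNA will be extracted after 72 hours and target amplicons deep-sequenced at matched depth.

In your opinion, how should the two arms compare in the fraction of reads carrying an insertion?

My first concern is that linear DNA has ends that nucleases can attack, so the PCR arm might run short of pegRNA. I calculate that 0.06 pmol is about 36 billion molecules, or roughly a million per cell for a few tens of thousands of cells. Even if only 0.1% reached nuclei, that would leave around a thousand templates per cell, each with a strong U6 promoter. The editor plasmid, at roughly 10 kb, contributes about 0.05 pmol, and the nicking guide roughly 0.02 pmol, so the pegRNA template starts out well represented.

Next I compare lifetimes. The stated mass and molarity imply a fragment of about 900 bp, against roughly 400 bp for the essential cassette, so some end trimming may be tolerated. Transfected linear cassettes can support transcription over the first day or two, when editor protein is accumulating, and loading into Cas9 protects much of the guide. Plasmid probably sustains expression better on day three, but edits already made are permanent. For a large gap, the fragments would have to disappear before the editor became abundant. I think a modest loss of late editing is more likely.

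I also wonder whether library complexity could limit either arm. Ten random bases give about a million sequences, far fewer than the molecules supplied. Cloning may narrow that pool, and the number of edited cells will limit the diversity recovered. Neither greatly changes the fraction of reads with an insertion, because most members can produce one.

I therefore expect broadly comparable insertion fractions in the two arms, probably within roughly twofold at each locus, with any small advantage going to the cloned pool. Both should clearly exceed the no-pegRNA controls at working targets, and differences among loci may well exceed those between formats.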